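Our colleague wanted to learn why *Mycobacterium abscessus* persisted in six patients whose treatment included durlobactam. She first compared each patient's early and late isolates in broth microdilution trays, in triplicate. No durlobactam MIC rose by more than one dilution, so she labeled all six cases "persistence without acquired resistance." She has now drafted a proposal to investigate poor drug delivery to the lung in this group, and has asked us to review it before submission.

Retest all six pairs by agar dilution before building a project on that label. Broth can conceal acquired durlobactam resistance in this organism. Losing the penicillin-binding protein PonA1 can raise the agar MIC more than sixteenfold with a twofold change or none in liquid, and triplicates simply repeat the miss.

She should fill 48-well plates with Middlebrook 7H10 containing twofold drug steps from 1 to at least 128 mg/L, plus drug-free wells. Each pair and a susceptible reference should be adjusted to an OD600 of 0.05 and spotted together at 15 µL per well. After five days at 37 °C, she should read the lowest concentration without visible growth, using a rule for haze agreed in advance.

Any pair whose late-to-early ratio is at least four in independent runs should leave the "without acquired resistance" group and be sequenced to check relatedness and *ponA1*. The evidence comes from one laboratory strain background, so resistance would be a candidate explanation for persistence, and drug delivery could still matter.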